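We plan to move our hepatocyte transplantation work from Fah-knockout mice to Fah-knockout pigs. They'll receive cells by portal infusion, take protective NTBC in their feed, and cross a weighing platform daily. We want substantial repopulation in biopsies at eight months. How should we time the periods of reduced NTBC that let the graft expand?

You're changing species, and any rule you bring will forecast the behaviour of the old one. Even close chemical relatives defeat such forecasts: two liquid salts with similar fluorinated groups can give very different yields of aluminum monofluoride when struck by aluminum, probably owing to side reactions.

Similar weight curves could likewise conceal very different liver damage. Waiting for weight loss works in mice but tends to rescue rats too late, because their weight doesn't reliably mirror injury. They need fixed cycles of seven days at 0.2 mg/L in water and four at 5 mg/L. I can only suspect that you would lose pigs similarly.

Copy neither regimen. In a few untransplanted pigs, compare weight with liver enzymes during dose reduction, which should show whether weight lags. Find an injurious but survivable dose and the longest phase tolerated repeatedly. Then schedule rescue by date, advancing it for illness and never deferring it for a pig that looks well.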